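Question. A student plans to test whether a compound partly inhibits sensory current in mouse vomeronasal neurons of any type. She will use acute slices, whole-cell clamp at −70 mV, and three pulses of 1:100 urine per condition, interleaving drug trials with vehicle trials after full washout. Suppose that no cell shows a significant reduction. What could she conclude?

Model answer. Rundown is the obvious objection, but interleaving controls for it.

The weakness lies in drawing a negative conclusion without knowing the smallest detectable change. Where a whole response barely clears the noise, losing part of it looks the same as losing none.

Her urine responses will be about 2–4 pA. A real 20% block would remove roughly 0.6 pA, comparable to recording noise, so she could conclude very little and might discard an active compound.

She should repeat the test with 10 nM 17β-estradiol 3,17-disulfate (E1050), screening apical neurons for the uncommon responders. For unknown reasons these give about 500 pA at −70 mV, so the same block becomes 100 pA. Because that figure rests on limited evidence, she should first confirm it in her mice. She should then measure the coefficient of variation (CV) in vehicle, and use enough pulses, n, to bring CV × √(2/n) below 0.07 before interpreting any absence of block.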